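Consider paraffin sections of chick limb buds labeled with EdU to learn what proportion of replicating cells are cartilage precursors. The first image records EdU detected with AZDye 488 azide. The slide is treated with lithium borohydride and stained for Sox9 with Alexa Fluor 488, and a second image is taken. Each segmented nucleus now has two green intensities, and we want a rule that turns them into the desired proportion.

The usual rule thresholds each image independently, which assumes that bleaching erased the first stain. Alexa Fluor 488 antibodies justify that assumption, but clicked AZDye 488 resists repeated borohydride treatments.

Fluorescence adds. With matched settings, background B, EdU signal E, Sox9 signal S and surviving fraction r, the intensities are:

I₁ = B + E

I₂ = B + S + rE

A nucleus is called Sox9-positive when S + rE exceeds a threshold T. Wherever rE alone exceeds T, Sox9 is irrelevant, so the apparent proportion climbs toward 100%.

The remedy is to make the EdU term zero. Either record Sox9 in a spectrally separate channel, or record it before E exists: image Sox9, bleach, confirm its loss, and then click. The reaction tolerates the earlier borohydride.

No value of r is established, and the qualitative evidence comes from paraffin-embedded mouse tissue. For chick, take an image I₀ after bleaching clicked tissue but before restaining. Then S = 0, giving r = (I₀ − B) / (I₁ − B).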